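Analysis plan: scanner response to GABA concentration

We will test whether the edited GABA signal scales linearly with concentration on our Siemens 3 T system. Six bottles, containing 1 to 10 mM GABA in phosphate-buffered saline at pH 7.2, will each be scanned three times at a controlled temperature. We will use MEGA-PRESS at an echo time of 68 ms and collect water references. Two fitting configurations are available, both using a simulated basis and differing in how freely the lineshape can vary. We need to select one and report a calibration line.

We will select the configuration by ordinary goodness of fit. In brain spectra that can mislead, because GABA may broaden over co-edited macromolecules and a neighbouring 3.2 ppm feature that the basis omits. These bottles hold only GABA and buffered saline, so those tissue signals are absent. The basis describes everything expected near 3 ppm, and a structured residual is real evidence of a poor fit or a poor acquisition. No macromolecule component will be added.

1. We will align the transients in frequency and phase, discard corrupted ones, and subtract the edit-off average from the edit-on average. Scans with poor shimming or substantial drift will be repeated.
2. We will confirm that the basis matches the sequence timing and editing pulses, and that its chemical shifts suit the temperature and pH of the bottles.
3. Both configurations will be fitted to every spectrum over the same range, with the same flat baseline.
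4. We will compare the root-mean-square residual with the noise in a signal-free region and inspect it for structure. The configuration whose residuals are closest to noise will be used for all bottles. If they are indistinguishable, we will keep the one with fewer free parameters.
5. Each GABA amplitude will be divided by its water amplitude, and the three repeats will be averaged. Their coefficient of variation will describe repeatability.
6. We will regress the six means on prepared concentration, using signal ratio = intercept + slope × concentration, and report both coefficients with 95% confidence intervals. An intercept compatible with zero and no curvature in the regression residuals will support a proportional response.

The resulting line will describe these solutions under these acquisition conditions. A model for later brain measurements will be chosen separately.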